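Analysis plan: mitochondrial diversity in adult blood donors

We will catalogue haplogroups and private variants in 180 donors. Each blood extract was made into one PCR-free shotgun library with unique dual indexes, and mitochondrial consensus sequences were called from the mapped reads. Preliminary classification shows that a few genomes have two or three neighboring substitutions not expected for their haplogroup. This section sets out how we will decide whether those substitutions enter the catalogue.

Neighboring discrepancies can signal a mixed-origin assembly when regions are amplified in different tubes and then joined. In that design, both the conflicting region and the remainder must be retested from the source DNA. Here every region comes from the same shotgun library, so no handling step could exchange one segment between donors. We will therefore apply standard variant review.

Reads will be aligned to the nuclear and mitochondrial references together to limit interference from nuclear copies. At each unexpected site, we will examine depth, base quality, mapping quality, strand balance and allele fraction. Each library will receive the routine contamination screen for minor alleles belonging to a second haplogroup. Unusual calls shared by unrelated donors will be reviewed as possible technical artifacts, and length variation in unstable control-region repeats will be excluded.

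Substitutions that pass will enter the catalogue as private variants under the assigned haplogroup. Borderline calls will be checked by targeted sequencing of the site concerned, and accepted if they reproduce. Other regions will not require retesting.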